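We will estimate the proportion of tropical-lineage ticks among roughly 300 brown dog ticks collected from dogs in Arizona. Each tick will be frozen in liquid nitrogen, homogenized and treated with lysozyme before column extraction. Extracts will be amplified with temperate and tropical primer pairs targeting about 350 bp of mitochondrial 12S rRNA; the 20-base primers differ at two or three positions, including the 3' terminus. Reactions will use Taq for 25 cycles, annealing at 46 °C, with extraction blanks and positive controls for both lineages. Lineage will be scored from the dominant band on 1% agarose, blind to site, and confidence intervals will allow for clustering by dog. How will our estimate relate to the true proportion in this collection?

My first question is whether 46 °C lets each primer pair amplify the other lineage. That sounds permissive, but tick mitochondrial 12S is very AT-rich, so I would roughly expect these 20-base primers to melt around 50 °C. Taq also lacks the proofreading that would remove a mismatched 3' base, and the additional mismatches weaken priming further. Some cross-amplification could occur, but to reverse a call it would have to rival the matched reaction on the same extract. With only 25 cycles, I expect a faint secondary band at most, and the lineage controls would reveal poor discrimination.

I also wonder whether engorged ticks could drop out because of blood-derived inhibitors. That would bias the proportion only if failures were common and associated with lineage. Column purification and abundant mitochondrial template make a substantial effect unlikely.

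I therefore expect the estimate to closely match the true proportion of tropical mitochondrial lineage in this collection, with no appreciable bias in either direction. I would report blank or equal-band samples as unresolved. The lineage call is maternal, so any hybrids count with their mothers, and the clustered interval matters mainly when generalizing beyond these ticks.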